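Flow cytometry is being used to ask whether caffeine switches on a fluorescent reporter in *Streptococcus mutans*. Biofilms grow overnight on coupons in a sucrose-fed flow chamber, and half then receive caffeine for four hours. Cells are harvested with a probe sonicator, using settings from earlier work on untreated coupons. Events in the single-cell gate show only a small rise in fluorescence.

**1. Why might the rise be understated?**

Caffeine can toughen biofilms within hours, apparently through a lectin that anchors cells to matrix. The strongest responders may remain in aggregates outside the gate.

**2. How should the probe settings be chosen?**

Sonicate both groups for increasing times. Give all samples the shortest time that disperses the most resistant group.

**3. What shows that this worked?**

Under the microscope, objects larger than pairs make up a similarly small share of cell area in both groups, while controls retain their viability and fluorescence.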